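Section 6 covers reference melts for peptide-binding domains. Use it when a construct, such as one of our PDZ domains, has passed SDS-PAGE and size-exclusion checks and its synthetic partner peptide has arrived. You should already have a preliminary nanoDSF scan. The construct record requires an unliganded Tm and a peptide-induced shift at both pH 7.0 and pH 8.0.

1. Reserve half the protein untreated. Ordinary proteins can pick up stray metal that raises Tm, and purity checks miss it, so you need a paired comparison.
2. Equilibrate washed Chelex in assay buffer until the pH is steady, because fresh resin is alkaline.
3. Tumble the remaining protein, the buffer and the peptide separately with about 50 mg resin per mL for one hour. Any of the three can carry metal.
4. Transfer the liquids into metal-free plastic and remeasure pH and concentrations, which resin can alter.
5. Melt both halves with and without peptide, in triplicate, matching concentration and ramp rate. Cover both pH values, because metal binding by histidine depends on pH.
6. Compute Tm(untreated) − Tm(treated). A drop clearly exceeding scatter suggests metal.
7. Verify any drop. About 1 mM EDTA should mimic it, and retreatment should not deepen it. One equivalent of the suspected metal should reverse it, which argues against protein damage.
8. Enter the baseline and peptide shift from treated samples, noting the treatment. Mark unchecked values "as purified", since they may include stabilisation by metal.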